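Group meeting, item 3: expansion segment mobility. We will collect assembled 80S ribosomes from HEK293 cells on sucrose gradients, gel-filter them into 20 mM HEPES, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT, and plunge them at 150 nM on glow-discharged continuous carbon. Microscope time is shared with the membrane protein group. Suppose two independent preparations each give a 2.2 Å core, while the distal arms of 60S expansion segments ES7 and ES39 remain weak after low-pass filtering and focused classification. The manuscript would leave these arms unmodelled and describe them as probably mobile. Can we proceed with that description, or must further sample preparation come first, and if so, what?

Weak density tells us that these arms do not add up coherently when particles are aligned on the core. Movement would do that, but so would absence from some particles or damage during preparation. Low-pass filtering and focused classification can recover modest displacements or a few populated states. Their failure is unsurprising for long RNA helices sampling a continuum, with little mass to classify on.

Could we have lost the arms? Exposed expansion segments are accessible to nucleases, and a 2.2 Å core does not certify intact peripheral RNA. Two preparations could also share the same damage. But our workflow has no nuclease treatment, and an isolated nick would generally leave a base-paired arm attached. Removal extensive enough to explain both segments in both preparations would need substantial degradation, for which we have no indication. These long, protruding human segments have few distal anchoring contacts, so fading towards their tips is what we would expect from intact ribosomes. An RNA gel would be unlikely to change such a qualified description.

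The buffer gives us little concern, since 5 mM magnesium with 100 mM potassium should support folded RNA and associated subunits, and gel filtration removes the sucrose that would reduce contrast. Continuous carbon adds background and could trap the arms in different positions, but that would itself suggest they can bend. Our 80S pool may mix functional states and lack factors that anchor an arm in cells, which remains compatible with mobility in purified particles. Crosslinking or adding a binding partner might order the arms, but would spend shared microscope time on a different question.

We can proceed without further sample preparation, leaving the distal arms of ES7 and ES39 unmodelled and describing them as probably mobile. Mobility is much the likeliest explanation, and that wording matches the strength of our evidence.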